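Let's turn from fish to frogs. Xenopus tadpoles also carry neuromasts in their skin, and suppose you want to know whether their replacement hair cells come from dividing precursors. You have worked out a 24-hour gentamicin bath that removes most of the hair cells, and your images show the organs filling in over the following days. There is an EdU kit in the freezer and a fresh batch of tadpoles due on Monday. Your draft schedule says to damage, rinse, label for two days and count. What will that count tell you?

It will tell you which hair cells came from precursors that copied their DNA after the rinse. But repair can begin as soon as cells start dying. In zebrafish, proliferation peaks some 12 to 21 hours after acute injury, and at that point your tadpoles are still in gentamicin. A precursor that has finished replicating takes up no EdU, so a regenerating animal could score no higher than a normally growing control.

So put the EdU into the gentamicin bath for all 24 hours, and give siblings EdU alone. Fix a few of each at the rinse to count survivors. Move the others to plain medium for two days, then count cells carrying both EdU and a hair cell marker. Damaged animals should come out ahead. If hair cells return without extra label, question your timing first.

Now, the evidence for this failure is thin and qualitative, and the explanation is inferred from fish kinetics. For frogs, begin by piloting EdU during the bath, after it and across both periods.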